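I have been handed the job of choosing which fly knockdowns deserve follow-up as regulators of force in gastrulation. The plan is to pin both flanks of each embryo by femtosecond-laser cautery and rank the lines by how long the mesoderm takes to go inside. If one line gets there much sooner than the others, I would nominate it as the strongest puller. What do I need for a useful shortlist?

Cautery anchors set 2–5 μm into fly epithelium resist gastrulation and then break free, whereas those at its vitelline membrane interface can endure throughout invagination. I have only accumulated bench experience for that, but it means my ranking could reflect focusing. I will burn every row at the interface, following the curvature, and film every 15–20 s. Kymographs will show me where to cut each track for release or tearing. I will drop time to internalization and shortlist lines by furrow progress while both flanks remain held.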